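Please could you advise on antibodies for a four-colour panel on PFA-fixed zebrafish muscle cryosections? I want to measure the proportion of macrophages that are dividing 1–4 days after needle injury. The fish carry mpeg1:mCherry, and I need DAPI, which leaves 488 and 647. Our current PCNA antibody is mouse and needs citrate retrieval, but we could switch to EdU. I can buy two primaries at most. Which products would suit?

I would switch to EdU, which avoids citrate retrieval and its damage to mCherry fluorescence.

1. Detect EdU with Thermo Fisher's Click-iT Plus EdU Alexa Fluor 647 kit, which is designed to preserve fluorescent proteins. Start with a 2 to 4 hour pulse before each collection.

2. Buy rat anti-mCherry, clone 16D7 from Thermo Fisher. Try 1:500 after the click reaction, with a cross-adsorbed Alexa Fluor 568 secondary.

3. Use 488 for rabbit anti-L-plastin, such as GeneTex's zebrafish antibody, to reveal leukocytes with weak reporter expression. It also labels neutrophils. Choose rabbit anti-phospho-histone H3 (Ser10) instead if you specifically need mitoses.

Report EdU-positive cells as a fraction of mCherry-positive cells, checking z-stacks because macrophages can engulf labelled nuclei. The reporter can miss macrophages in freshly lesioned retina, though muscle may differ. If many L-plastin-positive cells lack mCherry, score them separately and check neighbouring H&E sections for macrophage morphology. If EdU delivery is awkward, your PCNA antibody plus anti-mCherry is the fallback.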